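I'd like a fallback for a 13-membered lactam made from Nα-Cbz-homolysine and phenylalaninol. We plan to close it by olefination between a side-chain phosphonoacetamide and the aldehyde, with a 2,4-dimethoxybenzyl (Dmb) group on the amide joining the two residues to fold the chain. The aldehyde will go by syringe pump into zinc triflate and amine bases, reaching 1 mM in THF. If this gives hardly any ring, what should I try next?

Most people would suspect oligomers and dilute further, but slow addition to 1 mM already leaves little to gain that way. Look instead at how near your folding aid lies to the bond being made. Bringing two ends together helps only if they can still reach each other, and bulk beside either end can cost more than the improved shape gains.

The amide joining your residues looks central on paper, yet its nitrogen is bonded to the aldehyde's α-carbon. With lysine, one methylene shorter, Dmb at that site can stop cyclization entirely, probably by hindering the phosphonate anion's attack. The same group on the lysine ε-nitrogen makes closure efficient. For your ring this is only a suspicion, but a failure could lead you to abandon an accessible target, or to discard Dmb when it only needed moving.

I would next make the isomer with Dmb on the side-chain nitrogen, installing it before the phosphonoacetyl group. Treat Nα-Cbz-homolysine with 1.3 equivalents of 2,4-dimethoxybenzaldehyde, acetic acid and NaBH₃CN in methanol at 40 °C overnight. Acylate with 2 equivalents of diethylphosphonoacetyl imidazolide and Na₂CO₃ in aqueous dioxane, couple ordinary phenylalaninol, and oxidize. Run small, identical closures of both isomers and an unsubstituted precursor, checking for monomer by mass spectrometry. If crowding is responsible, aldehyde should linger in your original design, while the side-chain isomer should give more ring.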